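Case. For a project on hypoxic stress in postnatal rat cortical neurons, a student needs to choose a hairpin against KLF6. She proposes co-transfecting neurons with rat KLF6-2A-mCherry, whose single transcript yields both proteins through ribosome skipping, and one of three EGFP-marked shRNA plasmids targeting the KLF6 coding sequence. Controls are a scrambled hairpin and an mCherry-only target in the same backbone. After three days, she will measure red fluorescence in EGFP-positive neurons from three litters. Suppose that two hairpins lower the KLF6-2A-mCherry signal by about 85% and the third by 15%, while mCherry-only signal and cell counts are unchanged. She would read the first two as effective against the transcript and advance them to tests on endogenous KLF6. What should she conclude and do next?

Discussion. The first question is whether red fluorescence can report on a hairpin aimed at KLF6. The 2A sequence separates the proteins during translation, but they share one mRNA, so cleavage within the KLF6 coding region should reduce both. The stability of mCherry could mask knockdown of an established pool, but here target and hairpin arrive together, and an 85% drop shows that persistence has not hidden the effect.

Could the two hairpins be suppressing the promoter, general expression or mCherry itself? Any of those should also lower the mCherry-only signal from the same backbone, which is unchanged. Selective death of bright neurons is similarly hard to square with unchanged cell counts. Some green cells may lack the red plasmid, but that should apply equally to the scrambled control and would hardly produce such a large, hairpin-specific difference in cultures from three litters.

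Another possibility is that excess KLF6 alters the neurons or the reporter's expression. However, the scrambled group receives the same construct, and the weak third hairpin shows that simply pairing it with another hairpin plasmid does not abolish the signal. Sequence-specific silencing remains much the simplest explanation.

What the reporter cannot establish is how far native KLF6 will fall, since its transcript differs in abundance and context and its protein has its own turnover. Nor does it exclude effects on other genes. Neither limit undermines her claim, which is only that the hairpins work against the transcript and deserve testing on the endogenous gene. Carrying two forward also gives her independent reagents for the later hypoxia work.

She can conclude with good confidence that the first two hairpins effectively silence the KLF6-containing transcript and that the third is weak in this assay. She should drop the third and advance the other two to endogenous KLF6 tests, just as she proposed.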